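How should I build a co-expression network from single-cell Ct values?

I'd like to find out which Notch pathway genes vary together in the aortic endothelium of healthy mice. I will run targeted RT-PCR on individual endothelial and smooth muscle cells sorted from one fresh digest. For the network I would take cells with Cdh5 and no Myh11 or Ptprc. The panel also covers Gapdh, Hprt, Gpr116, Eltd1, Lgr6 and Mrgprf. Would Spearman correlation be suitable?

Best answer: Spearman is a reasonable start, but your input table would be practically empty. Single-cell RT-PCR detects a small amount of the smooth muscle marker Myh11 all through freshly isolated mouse aortic endothelium, so you need to select on quantity.

Start with visually verified single cells that have Gapdh and Hprt and lack the leukocyte gene Ptprc. Overlay the Myh11 threshold cycle (Ct) distributions of your Cdh5-positive cells and your muscle cells. Flag any candidates within the muscle range as ambiguous.

If the distributions stand well apart, calculate (endothelial median Ct + muscle median Ct) / 2 and see that it falls between them. Treat this as an opening choice, since there is no validated number. Retain candidates whose Myh11 comes up later than that, or never.

Call them endothelium only if they express Gpr116 and Eltd1, while Lgr6 and Mrgprf are present in your muscle cells but scarce or absent in the retained group.

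Then compute your correlations. Rebuild the network with the boundary two cycles higher and lower, label edges that change as cutoff-dependent, and follow up those that persist.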